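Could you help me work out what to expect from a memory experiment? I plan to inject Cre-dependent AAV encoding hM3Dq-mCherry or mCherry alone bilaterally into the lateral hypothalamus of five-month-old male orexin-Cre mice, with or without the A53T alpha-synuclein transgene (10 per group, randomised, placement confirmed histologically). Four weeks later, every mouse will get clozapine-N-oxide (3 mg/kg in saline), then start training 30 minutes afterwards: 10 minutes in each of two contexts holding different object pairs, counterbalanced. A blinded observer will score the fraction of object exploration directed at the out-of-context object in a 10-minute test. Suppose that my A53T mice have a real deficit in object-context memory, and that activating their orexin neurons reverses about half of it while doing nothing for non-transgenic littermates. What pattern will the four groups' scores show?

Expect both non-transgenic groups to score high and about equally, A53T mice with mCherry to score lowest, and A53T mice with hM3Dq to fall about halfway between. As rough illustrations, with chance at 0.50, the scores might be 0.68 for both non-transgenic groups, 0.52 for A53T controls and 0.60 for activated A53T mice.

Mice that remember which objects belonged in which context prefer the mismatched one, so a deficit pulls the score towards chance. Dosing 30 minutes beforehand means the orexin neurons are activated during training, lifting only the impaired mice under your assumptions.

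Some clozapine-N-oxide does convert to clozapine, but 3 mg/kg yields little, and all four groups receive the same dose. Any small direct effect is shared by the hM3Dq and mCherry mice of each genotype, so it would not create the rescue.

Test the genotype-by-virus interaction and the planned comparison between the two A53T groups. With ten mice per group, a half rescue may be visible in the means without reaching significance.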